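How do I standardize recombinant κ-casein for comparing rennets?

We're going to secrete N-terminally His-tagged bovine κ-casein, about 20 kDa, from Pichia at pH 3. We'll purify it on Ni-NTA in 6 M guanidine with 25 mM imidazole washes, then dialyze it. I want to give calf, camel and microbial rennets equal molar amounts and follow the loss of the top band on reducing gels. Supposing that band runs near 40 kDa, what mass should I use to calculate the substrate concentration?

First find out whether that band is whole κ-casein. Under these conditions, some truncated fragments are slowed enough by O-linked mannose to run above the intact mass, even at about double it. Tagless fragments also copurify through the washes you describe. You could end up comparing rennets on a piece that lacks part of the region they recognize.

1. Stain a gel of concentrated eluate. This can expose small pieces, including tagged ones, that a blot of unconcentrated medium misses.
2. Blot reduced eluate with anti-His and anti-κ-casein, next to a similar amount of tagged control. Casein signal without His signal points to truncation. If both appear, the C-terminus still needs verifying, and a version tagged at that end lets you probe it.
3. Transfer to 0.2 µm PVDF in 10 mM CAPS, pH 11, with 10% ethanol, at 100 V for one hour. Get N-terminal sequence from the major bands, including your 40 kDa one, and allow for mixed starts.
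4. Count the residues from each start to the end of the construct and multiply by about 110 Da. This estimates the largest polypeptide that the band could contain. Also see where each start lies relative to the chymosin site.
5. Look for glycans by PAS staining, and treat about 2 µg of protein with 0.45 units of jack bean α-mannosidase for 18 hours at 37 °C. Run untreated and enzyme-only lanes too. A downshift supports mannosylation, but the product can stay smeared, so don't size the chain from it.
6. If you find fragments, purify again with protease inhibitors. An unchanged pattern suggests that the cutting precedes purification. Should you try a protease knockout, sequence again, as similar bands can conceal a different cut.

Use material with both ends confirmed as your substrate, and convert its polypeptide concentration to molarity with the mass calculated from its sequence.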